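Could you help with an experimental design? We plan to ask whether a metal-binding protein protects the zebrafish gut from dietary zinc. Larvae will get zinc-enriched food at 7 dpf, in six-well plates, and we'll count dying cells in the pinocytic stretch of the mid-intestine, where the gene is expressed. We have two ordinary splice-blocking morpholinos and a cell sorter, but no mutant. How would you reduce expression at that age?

The most useful thing you've told me is that your cells continually sample the liquid beside them. Rules about what cannot get into cells are unreliable where bulk uptake is the cell's job. Most of the cargo may stay in vesicles, yet the remainder can be an effective dose.

In your larvae, the liquid is the gut contents, and anything dissolved in the dish can be swallowed into it. Morpholino taken up this way does reach its target. Dismiss that route and you could spend weeks on a delivery method that you don't need, or inject eggs and mistake worn-off oligo for evidence that the protein offers no protection.

So soak the fish, with no carrier. At 6 dpf, transfer them to fish water containing 20 µM morpholino, which takes 20 nmol per millilitre. Feed the zinc 24 hours later, leaving the oligo in until you score. Run each morpholino separately, alongside a matched control.

Expect partial knockdown, and count cells only in the pinocytic segment, since uptake is confined to it. Whole-larva RNA would dilute the effect. To measure it, use fluorescein-tagged oligo, pool 50–100 dissected intestines, sort the fluorescent cells, and compare them with tagged-control cells by quantitative RT-PCR.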